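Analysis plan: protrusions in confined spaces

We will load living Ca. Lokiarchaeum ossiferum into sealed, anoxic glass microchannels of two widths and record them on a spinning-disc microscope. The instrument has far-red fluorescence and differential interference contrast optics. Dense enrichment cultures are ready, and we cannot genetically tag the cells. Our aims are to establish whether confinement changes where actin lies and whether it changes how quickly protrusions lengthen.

Actin will be located with original SPY650-FastAct, diluted 1:1,000 into culture at least three hours before imaging. We will not choose by performance in eukaryotes, since the related FastAct_X and SiR-actin hardly label this organism. Because FastAct cuts protrusion growth by roughly half, the effect of confinement on speed will be tested in unstained cells from the same culture, using differential interference contrast. Speed will be length gained divided by elapsed time. The size of the slowdown is poorly established, so we will report the stained-to-unstained speed ratio for each width.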